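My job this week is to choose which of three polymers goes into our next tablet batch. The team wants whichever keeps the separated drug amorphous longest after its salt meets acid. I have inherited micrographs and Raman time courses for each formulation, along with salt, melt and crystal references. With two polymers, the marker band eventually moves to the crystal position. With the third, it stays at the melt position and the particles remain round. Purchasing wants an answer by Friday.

I can't rank them yet, because these curves only time the arrival of one known crystal. The apparent winner might be steering the droplets into another polymorph with the melt's band position and the same round outline. I have little evidence on how likely that is, but it could reverse my choice.

What I need is the time to first detectable order of any kind. I'll rerun each formulation in replicate, tracking pH and sampling tablet face, cloudy liquid and deposit every few minutes initially. Samples go straight between crossed polarizers, still wet, and I'll rotate the stage. Raman spectra of bright spots will distinguish new crystals from salt or excipients.

I'll also compare whole spectra with the melt, including 2850–3100 cm⁻¹, allowing for polymer bands and averaging about five orientations for my crystal reference. Suspect material gets powder diffraction, wet if possible because drying can change it.

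I'll recommend the polymer that longest preserves both a full melt match and no detectable order at every location.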